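Pharmacologists might reasonably expect that blocking a receptor's ion channel silences the receptor. However, NMDA receptors with their current inhibited still make neuronal spines shrink, because agonist binding and the intracellular tail carry that message. Abolishing a protein's best-known activity can leave its other connections intact.

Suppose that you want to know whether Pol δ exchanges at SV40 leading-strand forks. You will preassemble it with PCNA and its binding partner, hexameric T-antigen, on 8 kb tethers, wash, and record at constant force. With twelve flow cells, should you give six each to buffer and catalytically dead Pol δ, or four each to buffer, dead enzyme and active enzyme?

The two-way split assumes that a protein without its main activity can only obstruct. Yet surviving contacts can have effects of their own. The ruined active site matches the blocked channel, and binding to T-antigen matches the working tail. In this system, that binding may stabilize the helicase while the resident polymerase carries on, so runs can grow longer. Against buffer alone, you could not tell whether the gain concealed some displacement. The polymerase's brief lifetime without helicase won't settle that either.

1. Choose the three-way split, with both enzymes at 30 nM and the mutant also lacking exonuclease activity.
2. Score uninterrupted runs separately from total length across pauses.
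3. Read shorter runs with dead than active enzyme as likely exchange, and equal lengthening as likely stabilization.
4. Run a bulk time course with saturating mutant. If growth is normal until near the unchallenged total length, record probable replacement after dissociation.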